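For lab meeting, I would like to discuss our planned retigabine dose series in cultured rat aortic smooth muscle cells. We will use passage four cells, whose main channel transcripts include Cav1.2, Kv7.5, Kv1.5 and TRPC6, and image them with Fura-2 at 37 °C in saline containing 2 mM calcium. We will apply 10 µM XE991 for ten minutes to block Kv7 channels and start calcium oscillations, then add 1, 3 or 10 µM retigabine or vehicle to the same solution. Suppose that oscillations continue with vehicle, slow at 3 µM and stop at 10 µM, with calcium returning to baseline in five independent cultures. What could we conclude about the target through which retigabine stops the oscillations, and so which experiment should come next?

The tempting conclusion is that, with Kv7 blocked, retigabine must be acting elsewhere, most plausibly on Cav1.2. That depends on the block being complete. Kv7.5 is relatively insensitive to XE991, with half-inhibition of homomeric channels in the tens of micromolar under some conditions. Thus 10 µM could remove enough current to start oscillations while leaving channels that retigabine can open, repolarizing the cells, although results on this partial block and rescue differ between laboratories.

The opposite conclusion is not secure either. Activity at 3 to 10 µM fits Kv7 opening, but native channels may be more thoroughly blocked, and retigabine does not simply displace XE991. Retigabine can also inhibit L-type calcium channels, and because oscillations have a threshold, even partial inhibition might stop them. Both mechanisms would return calcium to baseline.

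The other candidates are weaker. Inhibiting Kv1.5 should depolarize the cells and favor activity. TRPC6 inhibition is possible, but a transcript alone gives little reason to suspect it. Continued oscillation with vehicle argues against rundown, and XE991 cannot wash out because it stays in the bath.

You could therefore conclude that retigabine reproducibly suppresses the oscillations, but you could not identify its target or call the effect Kv7-independent. The leading explanations differ in that potassium channel opening works through membrane voltage, whereas calcium channel block persists when voltage is controlled.

I would next make perforated-patch recordings at 37 °C with the same drug sequence, measuring membrane potential and steady current before isolating L-type current under voltage clamp. Hyperpolarization with an increased current reversing near the potassium equilibrium potential would support residual Kv7 activity. Reduced L-type current without that increase would support Cav1.2 inhibition.

I lean toward retigabine opening unblocked Kv7.5 channels, though only with modest confidence. If the potassium current appears, confirm that Kv7.5 knockdown removes it before naming the target.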